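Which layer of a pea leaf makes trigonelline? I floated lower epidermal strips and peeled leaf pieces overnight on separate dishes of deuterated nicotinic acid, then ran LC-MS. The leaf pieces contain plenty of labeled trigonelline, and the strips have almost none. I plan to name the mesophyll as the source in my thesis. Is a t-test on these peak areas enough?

**Best answer:** No, because an active epidermis could give the same result. Peels can empty during incubation. Lupin epidermis loses nearly all its alkaloids within hours, despite being a major producer. Pea may differ, so compare unlabeled trigonelline in fresh and floated strips. Analyzing the medium may not help if the cells died or metabolized the compound.

Repeat the experiment with the leaf in one piece. Feed the label continuously through the cut petiole, giving controls unlabeled precursor. Take at least three leaves each at 0, 6, 10, 18 and 24 hours. Peel only at harvest, and immediately freeze peel and remainder separately.

Normalize to tissue mass and an internal standard, then plot labeled trigonelline and percent labeling, 100 × labeled / (labeled + unlabeled). A source should tend to lead in both before the product spreads. Measure labeled nicotinic acid too, in case one tissue simply receives more. Rapid import remains possible, so confirm the location with mass spectrometry imaging of early harvests.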